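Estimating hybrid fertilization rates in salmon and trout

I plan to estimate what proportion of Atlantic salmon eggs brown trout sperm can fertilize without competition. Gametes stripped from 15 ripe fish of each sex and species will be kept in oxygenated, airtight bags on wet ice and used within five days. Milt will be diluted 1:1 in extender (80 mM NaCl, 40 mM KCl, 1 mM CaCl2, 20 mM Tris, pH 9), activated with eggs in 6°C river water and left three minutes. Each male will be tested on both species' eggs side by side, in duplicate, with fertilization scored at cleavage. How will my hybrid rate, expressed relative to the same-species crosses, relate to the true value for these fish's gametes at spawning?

I first wonder whether anything runs out during storage. Chilled milt might consume, very roughly, a millilitre or a few of oxygen per millilitre over five days, whereas an inflated bag holds hundreds. Provided the milt lies in a thin layer, supply should comfortably exceed demand. Salmonid eggs in ovarian fluid also keep well for several days near freezing. Some sperm decline is likely, but testing each male on both egg types at once largely accounts for it.

That cancellation could fail if same-species fertilization were saturated while the hybrid cross remained sperm-limited, so that ageing lowered only the hybrid rate. However, milt contains roughly ten billion sperm per millilitre. Even 0.1 mL on a hundred eggs supplies about ten million per egg, against the few hundred thousand ordinarily sufficient. Losing half the motile sperm would leave a wide margin, and these species cross readily, so I doubt the hybrid requirement is high enough to use it up.

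Then I compare the activation conditions with the time allowed. The extender's potassium keeps sperm immotile and must fall to around a millimolar or so, which a normal dilution of fiftyfold or more in river water achieves. Sperm then swim for roughly 30 to 60 seconds, and eggs lose fertilizability within the first few minutes in water. With gametes activated together, three minutes covers essentially the whole opportunity.

I therefore expect the relative hybrid rate to be close to the true value for these gametes when fresh, probably high, with at most a slight downward bias from storage. It describes fertilization with plentiful sperm and no competition, and scoring at cleavage appropriately keeps later hybrid mortality out of the estimate.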